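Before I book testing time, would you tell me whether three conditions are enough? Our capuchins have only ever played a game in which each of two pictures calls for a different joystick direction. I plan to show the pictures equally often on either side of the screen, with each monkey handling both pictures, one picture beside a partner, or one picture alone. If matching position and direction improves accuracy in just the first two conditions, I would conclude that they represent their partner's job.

The conditions are fine, but book training time too. Capuchins with that history push on nearly every solo trial, scoring 50% whether position matches or not. Your predicted zero would follow from arithmetic. Once taught to withhold, they show a compatibility effect alone.

Labs differ in their results, so first tabulate absolute accuracy and responses to each picture. Clearly selective animals can be analysed directly. Expect both response rates near 100%, which calls for this schedule:

1. With central pictures, give 20 forced trials, 10 each, then blocks of 40. Correct pushes and correct waits earn one 45 mg pellet, and errors bring a 5 s timeout.
2. Extend the response window gradually from 1 s to 5 s, advancing after two consecutive blocks of at least 80%.
3. Precede each test with 20 forced trials, then blocks of 10 until 8 are correct.
4. Run 40 balanced left/right trials with waiting rewarded and 40 without, varying the order.

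Confirm selective withholding, expecting it on about a third of no-go trials. Then fit a binomial mixed model of accuracy with a random subject effect, and judge your social claim against that retested control.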